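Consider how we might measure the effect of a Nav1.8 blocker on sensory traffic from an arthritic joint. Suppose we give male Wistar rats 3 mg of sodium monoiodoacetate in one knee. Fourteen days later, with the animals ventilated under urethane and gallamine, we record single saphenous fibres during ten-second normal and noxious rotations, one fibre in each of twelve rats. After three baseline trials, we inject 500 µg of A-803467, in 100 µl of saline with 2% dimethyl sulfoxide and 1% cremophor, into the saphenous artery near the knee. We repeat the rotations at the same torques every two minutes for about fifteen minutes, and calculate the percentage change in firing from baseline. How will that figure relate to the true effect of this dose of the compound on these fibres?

Each fibre serves as its own control, so I need to ask what else could change its firing between baseline and the end of the recording. My first thought is the repeated noxious rotation, which could fatigue the ending, loosen the capsule or sensitise the joint further. But ten seconds of loading leaves nearly two minutes for recovery, the torque is matched, and a fourteen-day-old lesion will hardly evolve in fifteen minutes. Drift would have to reach tens of percent to imitate a substantial block, and anything that steep should begin to show across the three baseline trials.

Next I wonder about the injection itself. Dimethyl sulfoxide can impair conduction at high concentrations, and cremophor is not wholly inert. Here, though, there are only 2 µl and 1 µl of them, quickly diluted and carried away by blood. A brief disturbance from the bolus is plausible, but a sustained change in evoked firing is unlikely. A few vehicle recordings would document both this and any drift, and I would expect little correction from them.

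Finally, I consider delivery. The nominal concentration is 5 mg/ml, roughly 14 mM, which is a lot for such a poorly soluble compound, so I would inspect the preparation for precipitate. However, it blocks native rat Nav1.8 current at submicromolar concentrations, so even a small dissolved fraction delivered close to the joint should be active. That high local exposure makes me cautious about attributing everything to Nav1.8, but the question concerns the effect of the compound, whichever channels contribute.

I therefore expect the percentage change to be a fair estimate of the true acute effect of this dose as administered, without a large bias in either direction. Most likely it will show reduced firing, clearest during noxious rotation, with vehicle and repeated testing contributing little.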